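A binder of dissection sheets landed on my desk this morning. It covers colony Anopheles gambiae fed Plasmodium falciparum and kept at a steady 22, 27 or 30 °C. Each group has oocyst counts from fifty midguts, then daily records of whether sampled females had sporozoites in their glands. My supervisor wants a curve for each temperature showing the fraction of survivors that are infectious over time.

A quick fit that forces each curve up to oocyst prevalence would mistake failed infections for slow ones. That ceiling should suit my two cooler groups. At 30 °C, though, I should expect only around one in seven oocyst carriers ever to become gland-positive, even though the successful parasites develop quickly.

So the ceiling needs its own parameter. I will write p(t) = O × C × F(t), with O for oocyst prevalence, C for conversion to gland infection, and F(t) rising from zero to one as successful infections mature. I will fit midguts and glands together, treating daily gland positives as binomial and letting C differ at each temperature. Mortality stays separate because these curves describe survivors.

Next I will compare each fitted C with the gland plateau divided by O. If the final samples are still rising, I cannot cleanly distinguish failure from delay. At 30 °C, development should be mostly finished by about day 11. My expectation for conversion there has slender support, so I will let these sheets determine it.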